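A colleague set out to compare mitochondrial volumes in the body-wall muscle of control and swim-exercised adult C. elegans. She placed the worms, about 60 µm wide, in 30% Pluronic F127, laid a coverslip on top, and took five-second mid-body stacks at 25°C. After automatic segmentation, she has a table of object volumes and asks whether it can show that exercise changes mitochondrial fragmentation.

These volumes cannot yet answer that question. An uncompressed adult travels some 120 µm during such a stack, artificially splitting or stretching mitochondria. Even 40 µm spacers leave about 25 µm. She should repeat the imaging with 30 µm beads in the cold gel, seating the coverslip on them to halve the worms' thickness. Friction then cuts movement to 1–2 µm. Ten-minute sessions are well tolerated, whereas hours of mounting can itself fragment mitochondria. Reports from different labs disagree, so she should confirm stability by time-lapse and register residual motion before segmenting.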